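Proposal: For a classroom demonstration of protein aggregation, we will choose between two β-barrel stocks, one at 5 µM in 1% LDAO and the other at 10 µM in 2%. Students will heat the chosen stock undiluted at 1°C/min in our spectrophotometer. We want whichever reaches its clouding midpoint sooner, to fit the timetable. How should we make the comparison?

Review: Irreversible aggregation cannot give an equilibrium stability, but your timetable question requires none. I did pause over two mixtures alike in proportion and unlike in strength, because competing ingredients seldom offset each other exactly. Raising LDAO and barrel together can delay aggregation, probably through separation by extra micelles. Someone comparing variants could mistake that delay for a property of the protein.

You, however, are choosing between whole solutions exactly as they will be used. Any delay due to detergent will also occur in class, so it belongs in your answer.

An ordinary side-by-side scan will do. Heat replicate portions of each undiluted stock at 1°C/min, reading 340 nm against the corresponding detergent blank. Fit a sigmoid to each complete transition, and take the stock with the lower midpoint.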